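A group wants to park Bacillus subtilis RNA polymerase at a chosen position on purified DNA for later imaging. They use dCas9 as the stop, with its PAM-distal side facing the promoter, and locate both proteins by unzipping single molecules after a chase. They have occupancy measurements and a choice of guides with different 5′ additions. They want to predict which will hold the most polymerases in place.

Sort the additions by what they can pair with. Blocking requires both initial binding and survival of the collision, so occupancy alone cannot predict it. Advancing polymerase rezips the DNA, stripping the guide from its 5′ end. An unpaired tail lowers survival, probably by helping that stripping begin. An inverted repeat paired with the displaced strand bridges the bubble and resists rezipping. Therefore, choose a six- or seven-nucleotide bridge. The tail evidence is thin and comes from E. coli polymerase, so compare unmodified, tailed and bridged guides with your enzyme.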